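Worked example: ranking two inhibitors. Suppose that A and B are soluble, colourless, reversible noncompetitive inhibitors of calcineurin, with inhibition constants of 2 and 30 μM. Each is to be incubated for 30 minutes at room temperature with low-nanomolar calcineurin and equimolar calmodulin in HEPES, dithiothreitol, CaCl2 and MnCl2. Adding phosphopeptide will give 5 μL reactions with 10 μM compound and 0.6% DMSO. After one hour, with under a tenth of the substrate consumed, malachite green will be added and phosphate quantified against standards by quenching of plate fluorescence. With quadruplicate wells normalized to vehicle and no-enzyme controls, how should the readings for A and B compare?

Let's start with the binding arithmetic. For a pure noncompetitive inhibitor, the remaining activity is 1/(1 + I/Ki), whatever the substrate concentration. At 10 μM, that gives 1/6 for A and 3/4 for B. Nanomolar enzyme cannot deplete either compound, and reversible binding should readjust promptly when we add peptide. Now we ask what else the ingredients might do.

Calcineurin has an oxidation-sensitive metal centre, and calcium and calmodulin open the enzyme up during our ninety minutes on the bench. Some could also stick to the walls of such small wells. However, dithiothreitol and manganese help maintain activity, and any loss shared with the vehicle wells divides out, as does the effect of 0.6% DMSO. To reverse the ranking, B's wells would have to lose nearly 80% more of their activity relative to A's, and nothing here suggests that.

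Next we consider detection. The acidic reagent stops the enzyme, and the green phosphomolybdate complex absorbs light that would otherwise contribute to the plate's fluorescence. A coloured compound could mimic phosphate, but ours are colourless and soluble. Dithiothreitol can disturb molybdate chemistry, and the peptide may carry free phosphate, but at ordinary assay levels these are shared effects, handled by standards in the same buffer and the no-enzyme wells. Because quenching is nonlinear, we convert to phosphate before normalizing.

Finally, 5 μL can evaporate appreciably in an hour, so we keep the plate covered. Even a 20% volume loss would only shift the predicted activities to roughly 14% and 71%.

We should therefore see about 17% of vehicle activity with A and 75% with B, or 83% and 25% inhibition. A's wells will contain less phosphate, be less green and give higher raw fluorescence, closer to the no-enzyme controls, while B's will lie closer to vehicle. A will correctly rank as the stronger inhibitor.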